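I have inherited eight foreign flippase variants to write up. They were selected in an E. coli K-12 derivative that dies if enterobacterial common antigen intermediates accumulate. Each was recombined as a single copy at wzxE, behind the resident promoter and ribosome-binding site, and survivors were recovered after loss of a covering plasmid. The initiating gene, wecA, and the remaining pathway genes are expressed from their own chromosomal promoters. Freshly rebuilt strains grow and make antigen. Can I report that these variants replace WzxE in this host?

What I need to settle is whether the selection asked less of these proteins than my claim does. That can happen when an inducible promoter drives the first enzyme. A feeble flippase may then scrape through selection and fail under normal regulation, even though a control with the native flippase makes almost the full amount of polymer. In that situation I would retest every variant with native pathway entry.

Here wecA already runs from its own promoter, and each variant sits in one copy with the usual expression signals. The cells faced the normal precursor supply from the outset. The covering plasmid is gone, so it cannot be helping, and the rebuilt strains tie survival to the alleles themselves. A second test background would just repeat these conditions.

I will therefore report that all eight support growth and antigen production in place of WzxE in this host. I will describe antigen levels, colony sizes and cell shapes as usual, so that readers can judge how well each performs, and start drafting today.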